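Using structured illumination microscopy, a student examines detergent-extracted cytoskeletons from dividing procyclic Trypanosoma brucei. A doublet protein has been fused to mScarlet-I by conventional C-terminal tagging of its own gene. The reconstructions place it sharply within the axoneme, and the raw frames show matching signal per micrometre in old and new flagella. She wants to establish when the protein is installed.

**What has she shown?** She has shown that the fusion enters growing axonemes. The native protein could still arrive later.

**Why does precise localisation not settle it?** C-terminal tagging can preserve position yet remove old-flagellum enrichment, possibly by replacing the 3′ untranslated region or altering interactions. The frequency of this is unknown.

**What should she do next?** She should measure new-to-old intensity per micrometre, after background subtraction, with an N-terminal mScarlet-I fusion retaining that region. A ratio near one supports early installation. A clearly lower ratio suggests late addition, which she should verify by immunostaining untagged cells.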